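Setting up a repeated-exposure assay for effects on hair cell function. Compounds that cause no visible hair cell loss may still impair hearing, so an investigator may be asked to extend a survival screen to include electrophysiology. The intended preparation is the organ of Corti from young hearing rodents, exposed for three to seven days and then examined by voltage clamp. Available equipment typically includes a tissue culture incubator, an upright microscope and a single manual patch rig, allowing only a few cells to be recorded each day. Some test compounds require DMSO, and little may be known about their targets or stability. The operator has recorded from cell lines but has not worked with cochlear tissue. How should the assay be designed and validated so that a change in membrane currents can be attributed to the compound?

First establish that untreated cells keep stable currents for the whole exposure. Apical inner hair cells from P18 to P24 gerbils stay recordable for a week, but regress in ordinary medium, losing fast BK current and regaining the immature inward rectifier. Millimolar calcium closes transducer channels whose resting current maintains maturity, so buffer free calcium to about 40 µM (roughly 2.2 mM HEDTA in DMEM/F12, checked for your medium). Protection may be partial and timings are uncertain. For outer hair cells, which survive poorly, I'd dose in vivo and record acutely. P2 to P4 mouse explants are easier but lack the adult BK current.

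Train on acute tissue, then record controls at days 0, 3 and 7. Choose one cell type, cochlear position and primary endpoint, such as BK current near −25 mV, 1 ms after stepping from −84 mV. Check for the inward rectifier with hyperpolarising steps from −64 mV. Use 2 to 4 megohm pipettes, require access below 10 megohms and compensate 70 to 80 percent.

Give one ear compound and the other vehicle for equally long, with DMSO matched at 0.1 percent or less. Omit aminoglycosides, renew compound daily and check its stability by LC-MS if possible. Stagger cultures and record blind, interleaving groups. Start with about six animals per comparison, treating animals as replicates, and refine that from pilot variance.

Validate sensitivity with a known blocker, such as TEA. Attribute an effect only if it is concentration dependent, repeats across litters and occurs without changes in access, leak or survival. Acute application and washout help distinguish direct block from lasting injury. Compounds that block transduction or depolarise cells may alter these currents indirectly, so include 50 µM d-tubocurarine in low calcium as a transduction block control. With one rig, prescreen using FM1-43 uptake, which also covers transduction.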